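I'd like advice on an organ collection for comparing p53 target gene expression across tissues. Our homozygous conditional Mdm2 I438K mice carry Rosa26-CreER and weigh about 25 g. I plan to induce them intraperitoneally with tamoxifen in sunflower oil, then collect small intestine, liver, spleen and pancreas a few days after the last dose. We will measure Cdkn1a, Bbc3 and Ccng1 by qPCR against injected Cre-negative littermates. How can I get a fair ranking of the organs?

Give the tamoxifen subcutaneously to both groups, at 3 mg for the first dose and 2 mg daily for three more days. Intraperitoneal induction injures the gut of these mutants and causes diarrhea and wasting to humane endpoints. Your ranking would mix the response to stabilized p53 with the effects of severe illness. Normalizing to Cre-negative mice cannot remove that, because they escape the injury.

Weigh daily, harvest everyone at the same interval, and divide each organ for RNA, Mdm2 recombination and histology. Calculate fold changes against the matching control organ, and read them alongside recombination. Save plasma too, since persistently high lipase from pancreatic damage and a mild, brief liver enzyme rise still occur.

Is the change sure to work? For this allele, driver and schedule, you can rely on essentially normal weight and gut histology, accumulating p53, and efficient recombination in liver and small intestine. It does not guarantee equal switching in every organ, which is why you measure each. Schedule your harvest around subcutaneous induction.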